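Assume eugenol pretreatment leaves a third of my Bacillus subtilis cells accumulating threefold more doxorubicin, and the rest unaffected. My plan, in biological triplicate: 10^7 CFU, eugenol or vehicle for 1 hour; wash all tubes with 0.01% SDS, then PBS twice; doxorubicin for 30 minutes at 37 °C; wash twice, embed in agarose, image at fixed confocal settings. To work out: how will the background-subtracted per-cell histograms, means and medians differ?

Vehicle gives one peak at intensity F. Eugenol leaves two thirds of cells there and puts one third near 3F. The mean rises to about 1.67F, while the median rises only slightly.

The mean is (2/3 × F) + (1/3 × 3F). With separated peaks, the median sits at the lower peak's 75th percentile, roughly 1.13F if cell-to-cell variation is 20%.

Could SDS permeabilise cells and create the difference? At about 0.35 mM, it is a brief wash, rinsed away before doxorubicin, and vehicle cells receive it too, so any effect of SDS alone is already in F. Compare the bright fraction and mean across the three biological replicates.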